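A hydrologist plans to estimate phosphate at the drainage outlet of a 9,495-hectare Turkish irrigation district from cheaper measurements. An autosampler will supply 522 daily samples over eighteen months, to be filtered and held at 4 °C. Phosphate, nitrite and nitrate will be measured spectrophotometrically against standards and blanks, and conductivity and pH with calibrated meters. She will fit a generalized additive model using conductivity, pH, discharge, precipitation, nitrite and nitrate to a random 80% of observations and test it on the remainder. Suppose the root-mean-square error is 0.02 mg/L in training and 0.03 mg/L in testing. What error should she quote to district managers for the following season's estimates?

The obvious figure to quote is 0.03 mg/L, since it comes from observations that were not used to fit the model.

However, that figure applies to next season only if the test days were as unfamiliar to the model as next season will be. With a random 80:20 split of daily samples, about 96% of test days will have at least one adjacent day in the training set. Drainage chemistry and discharge usually persist over days to weeks, following irrigation, fertiliser applications and wet spells, so the model has already seen close relatives of most test observations. The test mainly measures how well it fills gaps within the monitored period. A new season offers no such neighbours and may bring different relationships between phosphate and the predictors.

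She should instead train on earlier data and predict a later continuous block, for example fitting the first twelve months and testing on the last six. Repeating this at several cut-off dates, with all tuning confined to the training period, will show how much the error varies. Comparing it with a simple seasonal average will show whether the model adds value. Eighteen months gives little information about differences between years, so occasional phosphate measurements should continue.

She should not quote 0.03 mg/L for next season. The error is likely to be larger, by an amount these results cannot reveal, and managers should be given the error and range from the forward tests.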